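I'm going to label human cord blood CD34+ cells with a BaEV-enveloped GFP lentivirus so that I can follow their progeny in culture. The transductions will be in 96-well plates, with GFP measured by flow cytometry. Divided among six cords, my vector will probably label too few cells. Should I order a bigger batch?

Thicken the medium before you order more. Add 56 kDa methylcellulose at the published concentration for 3 centipoise, transduce for 24 hours, and wash with warm medium. In expanded NK cells, this improves BaEV transduction some five- to eightfold without detectable harm, beating extra vector and most commercial enhancers, which add nothing on top. CD34+ cells benefit too, though you shouldn't budget on the same multiple. They gain with either BaEV or VSV-G, whereas NK cells reach no higher maximum with VSV-G. Use your present batch at 3 centipoise.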